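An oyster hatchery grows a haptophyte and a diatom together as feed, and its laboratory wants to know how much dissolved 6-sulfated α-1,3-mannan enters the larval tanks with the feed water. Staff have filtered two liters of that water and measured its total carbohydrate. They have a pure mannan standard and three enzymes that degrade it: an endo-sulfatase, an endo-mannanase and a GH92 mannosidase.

The usual route is to ultrafilter, desalt and digest, but this concentrates possible inhibitors together with the target. Consider what produces the reading:

Net signal = k × C × V × R × D.

Here, k is the response per mass of fully digested standard, C is concentration, V is the water volume represented, R is fractional recovery and D is the fraction digested.

In crude diatom exudate, D can be zero, so a blank reading leaves C unknown. To restore digestion, separate by charge. Apply the water to an anion exchanger, collect NaCl steps through 2.5 M, find mannose-rich fractions by acid hydrolysis, desalt and add excess enzymes. Evidence for inhibition is sparse and may not extend to haptophytes, so compare mannan spikes in eluate and buffer. Equal gains support taking D as one; otherwise, purify further.

Next, k is nearly zero for a free-mannose assay, because digestion yields mostly mannose-6-sulfate. Use PAHBAH, or add an exo-acting mannose-6-sulfate sulfatase.

Finally, subtract an undigested control and measure R with a known column load. Then C = net signal / (k × V × R).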